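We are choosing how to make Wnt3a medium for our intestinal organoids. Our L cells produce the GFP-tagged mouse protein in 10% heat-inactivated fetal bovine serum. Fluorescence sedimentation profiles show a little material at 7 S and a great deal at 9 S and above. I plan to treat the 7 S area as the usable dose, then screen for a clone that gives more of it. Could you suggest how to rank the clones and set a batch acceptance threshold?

Change the serum before screening any clones. Inactivation at 56 °C weakens its ability to form the 7 S Wnt3a–afamin complex, so you could reject good producers because of an ingredient they all share.

1. Have your present clone condition medium with unheated serum, heated serum of the same lot, and that heated serum supplemented with purified afamin.
2. Centrifuge each without detergent or concentration, and calculate the 7 S area over the total area. Recovery with afamin points to the serum.
3. Test each in a Wnt reporter assay. Divide activity by GFP fluorescence after subtracting the fluorescence of medium from nonexpressing cells.
4. Fix one serum treatment, choosing unheated or supplemented serum if you need carrier-bound Wnt. Then rank clones by reporter activity per milliliter, and set the threshold at a level that supports your organoids.

Do not equate 7 S area with dose. Even intact serum leaves around half the signal in larger assemblies, and these appear to be active. Equal performance in organoids is not established, so confirm it with a dilution series.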